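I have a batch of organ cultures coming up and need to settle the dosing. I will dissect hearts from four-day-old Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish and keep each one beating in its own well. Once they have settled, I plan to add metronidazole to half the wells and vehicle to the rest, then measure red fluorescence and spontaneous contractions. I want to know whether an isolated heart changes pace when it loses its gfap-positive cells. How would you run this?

Adding the drug to the wells is the right approach. Nitroreductase turns metronidazole into a product that kills the cell making it, so soaking a preparation puts all of its expressing cells at risk. That becomes a problem in an intact larva of this line, where gfap drives the enzyme in the central nervous system as well as the heart. A change in pulse could then come from damage in either place.

Your hearts will be out of the animals before they meet the drug. The wells contain no brain, retina or spinal cord, so the only cells available for ablation are in the organ you are studying.

Assign the hearts to treatments at random and record their starting rates. Make up the metronidazole in culture medium, shield it from light, and match the solvent concentration in the vehicle wells. Then dose through the medium as planned, read mCherry as your measure of cell loss, and compare the change in contraction rate between the two groups.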